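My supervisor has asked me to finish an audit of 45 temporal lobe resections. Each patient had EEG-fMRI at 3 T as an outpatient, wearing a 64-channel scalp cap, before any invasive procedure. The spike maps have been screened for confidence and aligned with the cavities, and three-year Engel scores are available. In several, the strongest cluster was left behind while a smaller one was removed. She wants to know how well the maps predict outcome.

Most people would start by splitting the maps into concordant and discordant according to the strongest cluster. That split can mislead when fMRI is acquired with intracranial contacts in place, because they attenuate nearby signal and may push the real focus down the ranking. Removal of a smaller cluster then has to be read as indeterminate.

Our patients wore scalp caps and had nothing implanted, so that cause is absent and I will use the ordinary split. A map counts as concordant if its top peak is in the cavity, or within 2 cm with its cluster overlapping the cavity. It counts as discordant if the top cluster was spared, and that includes the cases where a smaller one was removed.

I will cross these labels with Engel I–II versus III–IV, run Fisher's exact test, and give predictive values with confidence intervals. Labs have had mixed success predicting outcome from such maps, so I will check how our discordant patients actually fared, and whether the labels survive a change of threshold.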